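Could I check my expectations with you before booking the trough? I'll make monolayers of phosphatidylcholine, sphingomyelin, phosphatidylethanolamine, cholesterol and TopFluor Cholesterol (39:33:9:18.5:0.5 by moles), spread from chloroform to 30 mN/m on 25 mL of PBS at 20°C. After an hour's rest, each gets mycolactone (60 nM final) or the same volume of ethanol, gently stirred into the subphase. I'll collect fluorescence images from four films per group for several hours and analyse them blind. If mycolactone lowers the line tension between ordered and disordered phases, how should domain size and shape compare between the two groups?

Line tension is the energy cost per length of domain boundary, so it favours large, round domains, while dipole repulsion in a monolayer favours small or elongated ones. Could the probe shift that balance? At 0.5 mol%, any effect should be slight, and both groups contain the same amount, so it is unlikely to create a difference between them. The ethanol is matched too.

So if mycolactone lowers line tension, I'd expect smaller, more numerous domains with less circular outlines, coarsening more slowly than the larger, rounder ones in your controls. A big drop could give stripes or visible mixing. Compare area and circularity at matched times, counting each film as one replicate.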